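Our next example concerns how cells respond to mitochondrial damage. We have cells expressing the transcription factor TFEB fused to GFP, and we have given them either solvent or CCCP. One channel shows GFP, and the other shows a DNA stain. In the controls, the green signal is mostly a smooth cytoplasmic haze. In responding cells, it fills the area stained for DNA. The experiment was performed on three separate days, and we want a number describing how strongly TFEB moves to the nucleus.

Most of you would start by drawing a nuclear mask and measuring the green inside it. Before we do, recall when that sort of measurement fails. A protein riding on vesicles can gather right beside an organelle, as Ral GTPases do at mitochondria after this very drug. The mask misses it, and if you divide by a surrounding ring, a gain can read as a loss. In that case you have to measure nearness.

Now, where is our signal? It fills the DNA-stained area. The protein is inside the compartment we are about to outline, so your first instinct is correct.

First, make sure that the images share acquisition settings and are not saturated. Subtract the background, taken from a patch with no cells.

Second, smooth and threshold the DNA channel, split touching nuclei, and discard any cut off by the image edge. Leave GFP out of this step, so that the response cannot influence the outline.

Third, shrink each nuclear mask by a pixel or two to avoid blur at the boundary, and record its mean GFP intensity.

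Fourth, draw a band a few pixels wide just outside the nucleus, leaving a small gap and staying within the cell. Record its mean too. That band is a fair reference here, because it samples the cytoplasmic pool that TFEB is leaving.

Fifth, divide the nuclear mean by the cytoplasmic mean for every cell. Nuclear entry raises the top of the fraction and lowers the bottom, so both changes push the ratio in the proper direction.

Finally, average the cells for each treatment on each day, including those that did not respond, and compare the three pairs of daily means. Plot the individual cells as well, so that we can see the spread. If the ratio consistently rises with CCCP, you can report nuclear accumulation.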